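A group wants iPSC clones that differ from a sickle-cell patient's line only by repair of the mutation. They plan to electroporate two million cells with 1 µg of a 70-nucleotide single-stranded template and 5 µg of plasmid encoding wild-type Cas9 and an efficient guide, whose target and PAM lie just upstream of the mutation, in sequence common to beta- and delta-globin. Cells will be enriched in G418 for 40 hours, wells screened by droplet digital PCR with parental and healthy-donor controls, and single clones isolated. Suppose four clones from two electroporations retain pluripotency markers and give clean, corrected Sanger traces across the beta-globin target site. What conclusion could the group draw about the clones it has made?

The aim is identity with the parental line everywhere except one base, whereas the evidence covers one beta-globin amplicon. Scattered cutting at mismatched sites is usually infrequent, but delta-globin carries the same target and PAM. Wild-type Cas9 should cut it at a broadly comparable rate. Selecting transfected cells and then corrected ones enriches for precisely the cells in which Cas9 was active, and end joining generally outcompetes templated repair in iPSCs. Delta-globin indels are therefore likely in these clones, and neither beta-specific sequencing nor pluripotency markers would reveal them. Two electroporations do not help, because both share the guide.

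The clean trace is also less reassuring than it appears. The two genes lie roughly 7 kb apart, so simultaneous cuts can delete or invert the intervening DNA, removing or displacing a primer site. A clone with one repaired allele and one that fails to amplify gives the same trace as a clone with two repaired alleles. Parental and healthy-donor controls each have two intact copies, so they validate base discrimination without showing that an edited clone retains both. Since repair of both alleles by a short oligonucleotide is uncommon, allele loss is a serious competing explanation. If repair leaves the guide site intact, recutting adds further opportunities for damage.

The group could conclude only that four clones express pluripotency markers and carry at least one corrected beta-globin sequence. It could not call them isogenic apart from the repair, and some or all probably have additional changes in the globin cluster. Each needs delta-specific sequencing, copy-number measurement across both genes and the interval against an outside reference, and long-range or junction PCR, along with the usual karyotype and plasmid-integration checks. Any clone that passes may be usable. Otherwise, editing should be repeated with a beta-specific guide, ideally spanning the sickle base so that repair discourages recutting.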